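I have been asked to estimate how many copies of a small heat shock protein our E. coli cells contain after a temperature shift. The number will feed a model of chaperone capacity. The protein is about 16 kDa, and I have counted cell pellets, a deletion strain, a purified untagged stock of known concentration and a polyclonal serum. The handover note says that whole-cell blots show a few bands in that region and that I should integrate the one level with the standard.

My copy number depends first on choosing the right band. Lysate can slow a small protein, so the true band might sit above the pure standard while a cross-reacting band happens to align with it. I could then measure the wrong protein very precisely. I need the standard running in lysate on my very first gel.

1. I will grow and heat the deletion strain exactly like the test cells, and load equal cell equivalents.
2. I will stir purified protein into part of the deletion lysate before adding sample buffer, aiming for roughly the test signal. I will check that the stock is the same mature form, since spiking cannot cancel a real mass difference.
3. I will load pure protein, spiked deletion lysate, test lysate and unspiked deletion lysate next to one another.
4. I will measure the gap between the pure and spiked bands, and repeat the run to set a tolerance. The slowing is documented only narrowly, for CfaB in one gel system, so my protein may show none.
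5. I will choose the test band that matches the added protein and is missing from the unspiked deletion lane. It should still be near 16 kDa.
6. If the match is doubtful, I will add standard to the test lysate. Strengthening of my candidate supports the assignment, whereas a persistent doublet suggests different forms. I can also reduce the deletion lysate around a fixed amount of standard to see whether the gap closes.

Only then will I quantify, using a dilution series of standard in deletion lysate within the linear signal range. Copies per cell equal the band's mass in grams, divided by molar mass, multiplied by Avogadro's number and divided by cells loaded. I will also correct the handover note so that the next person uses the spiked reference.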